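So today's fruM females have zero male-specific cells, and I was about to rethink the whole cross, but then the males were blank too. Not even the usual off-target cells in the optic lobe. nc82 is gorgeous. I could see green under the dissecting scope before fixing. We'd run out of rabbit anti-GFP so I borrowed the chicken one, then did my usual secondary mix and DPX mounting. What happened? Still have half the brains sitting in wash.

Most likely your usual mix contains anti-rabbit secondary, which won't recognize the chicken primary. The anti-mouse still found nc82, and the dehydration and xylene before DPX quenched the native GFP you saw at dissection. That explains losing even the optic lobe cells, so there's no reason to rethink the cross on this evidence.

The brains in wash should be recoverable, even if they've already seen the old mix, because the chicken primary should still be bound. Keep them at 4°C until you can do the following:

- Add goat anti-chicken IgY Alexa Fluor 488 at about 1:500 in your usual block. Whoever lent you the primary probably has some. Include your anti-mouse if these brains haven't had it yet.
- Incubate for two days at 4°C, rocking in the dark, or for your usual secondary time.
- Wash at least three times for 20 minutes each in PBT, then check one male in Vectashield or glycerol before committing the rest to DPX. Native GFP can survive in those media, so look for a bright signal, and take that as encouragement to run a second male through DPX first.

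The quickest check is to read the label on the secondary you used. If the mix did include anti-chicken, suspect an overdiluted or bad aliquot of the borrowed primary. Ask the lender what works for them, then restain with a proven aliquot, typically at 1:1000 for two days at 4°C, followed by fresh secondary.

If you can't get anti-chicken, the brains will keep for a week or so at 4°C with 0.02% sodium azide while you find some or restock the rabbit anti-GFP. You can also mount a few in aqueous medium today and image native GFP, though you may miss faint cells.

Score the females only once males from the same batch show the expected pattern. Ordinary females should lack male-specific cells anyway, so use the optic lobe cells to confirm that each brain stained. If well-stained fruM females still fall short, check their second fru allele. Masculinization can be incomplete in fru^M/+ females, at least for Tk-GAL4 neurons, so try fru^M over the fru^4-40 deficiency before concluding that your cells depend on doublesex.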